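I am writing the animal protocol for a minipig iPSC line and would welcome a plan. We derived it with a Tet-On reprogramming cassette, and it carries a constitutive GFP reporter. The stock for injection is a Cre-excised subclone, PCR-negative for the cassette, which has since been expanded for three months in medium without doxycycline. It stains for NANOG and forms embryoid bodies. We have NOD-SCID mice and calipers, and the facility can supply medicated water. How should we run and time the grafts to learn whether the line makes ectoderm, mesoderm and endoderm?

Run an ordinary teratoma assay, with plain drinking water throughout, and harvest when the tumors reach your planned size.

Medicated water is needed for lines whose self-renewal still rests on induced reprogramming factors. Their tumors can stay dependent even after engraftment, so they are grown to nearly 10 mm on doxycycline and collected about a week after it stops, before too much tissue is lost. Your subclone has lost the cassette and has kept growing for three months. Doxycycline has no reprogramming factors to induce in it, and withdrawal would remove no support.

1. Expand the subclone in its usual medium. Check its karyotype and mycoplasma status, and confirm that GFP is still expressed.
2. Collect healthy, undifferentiated cultures and inject them subcutaneously under your facility's standard procedure. One to a few million cells per site, often in basement membrane matrix, is usual. Use several mice, since some grafts may fail to take.
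3. Palpate weekly. Once a nodule appears, measure it at least twice a week and keep track of the animal's weight and condition.
4. Harvest each tumor as it approaches 10 mm, or earlier if a humane endpoint requires it. Allow roughly two to three months in the protocol, because growth varies among lines.
5. Fix the tissue and section several regions. Examine the histology, and stain for βIII-tubulin for ectoderm, smooth muscle actin for mesoderm and SOX17 for endoderm, since morphology alone can miss a layer.
6. Count a lineage only where its marker overlaps with GFP or a pig-specific marker. Host vessels and nerves can enter a graft and stain too.

If all three lineages are donor-derived, report that the line differentiates into three germ layers in vivo. Whether it can contribute to a chimera is a separate question.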